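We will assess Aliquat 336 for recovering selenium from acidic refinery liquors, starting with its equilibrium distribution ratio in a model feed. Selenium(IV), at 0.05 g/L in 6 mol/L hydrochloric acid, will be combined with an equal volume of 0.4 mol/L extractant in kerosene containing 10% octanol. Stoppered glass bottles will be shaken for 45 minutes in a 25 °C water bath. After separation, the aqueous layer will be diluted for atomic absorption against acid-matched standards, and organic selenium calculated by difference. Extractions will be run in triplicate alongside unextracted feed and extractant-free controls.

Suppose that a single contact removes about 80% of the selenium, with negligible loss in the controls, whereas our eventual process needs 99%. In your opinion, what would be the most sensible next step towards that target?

Your 80% measures selenium leaving the aqueous layer, so it is worth checking where it could go before treating it as a distribution ratio. It could escape as a volatile chloride, stick to glass, or read low after dilution. Stoppered bottles at 25 °C and acid-matched standards make these unlikely to be large, and your controls confirm that. They also show that kerosene and octanol alone remove little.

The controls cannot exclude something introduced with the Aliquat, such as an impurity reducing Se(IV) to the element, which would be counted as extracted. The feed is only about 0.63 mmol/L, so little reductant would be needed. However, the quaternary ammonium salt is not itself a good reductant, and extraction of chlorinated Se(IV) species is reasonable in 6 mol/L acid. With clear phases and no red deposit at the interface, ordinary extraction is the likeliest reading.

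Incomplete equilibration is also unlikely to matter. Well-dispersed extractions of this kind generally settle within minutes, and reaching 99% by waiting would require the true ratio to be about 25 times the measured one. Nor is capacity limiting, since the extractant is in roughly 600-fold excess. The remaining selenium should therefore partition much as the first portion did.

I would move to staged extraction. Your result gives D of about 4, so three contacts with equal volumes of fresh organic should leave 20%, 4% and 0.8%, giving 99.2% removal. A single contact would need an impractical organic-to-aqueous ratio near 25. For a countercurrent process at 1:1, three ideal stages give 98.8% and four give 99.7%, so plan on four. Run the three successive batch contacts first to confirm that D holds as the concentration falls, and strip and assay the loaded organic to establish recovery. Then repeat with real liquor, where competing metals and any Se(VI) could alter the stage count.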